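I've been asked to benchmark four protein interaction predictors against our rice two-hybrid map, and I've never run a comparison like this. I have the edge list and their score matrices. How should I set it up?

Score all four on exactly the same candidate pairs, and compare precision-recall curves against your map. Most of the work is in defining those pairs fairly.

- Map everything to one identifier system, since rice RAP and MSU IDs are easily mixed. Collapse isoforms to genes, count A-B and B-A once, and check matrix labels against a few known pairs.
- Keep pairs that were actually screened and that all four methods scored, reporting each method's coverage separately. Ask for the bait and prey lists, because an untested pair isn't a negative. Failing that, use all pairs among the proteins in your edge list.
- Remove self-pairs (the matrix diagonal) from both candidates and positives before ranking. They are usually positive far more often than other pairs, so a method that favours them can win without identifying any new partners. If your map includes homodimers, evaluate them separately, against self-pairs ranked at random and by training degree.
- Find out what each model was trained on, and exclude those pairs for all four. If one used your map, it needs retraining with edges held out, for example by five-fold cross-validation.
- Treat all remaining screened pairs without an interaction as negatives. Sampling a balanced set greatly inflates precision.

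Report average precision and precision in the top 100, 500 and 1,000, choosing the main measure beforehand to match how many pairs your lab could test. ROC AUC can look excellent even when the top predictions are poor. For uncertainty, bootstrap over proteins about 1,000 times, using the same resamples for every method.

Include a random baseline and one that ranks pairs by the product of their proteins' degrees in the training data, which reveals methods that merely favour hubs. If the aim is to study uncharacterised proteins, also split results by whether both, one or neither protein appeared in training.

Expect low absolute precision, because two-hybrid misses most true interactions. If two methods finish close, retest about 100 new predictions from each alongside positive and random reference pairs. Before presenting anything, read each method's top 50 by eye, which is the quickest way to catch self-pairs, duplicates or one dominant family.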